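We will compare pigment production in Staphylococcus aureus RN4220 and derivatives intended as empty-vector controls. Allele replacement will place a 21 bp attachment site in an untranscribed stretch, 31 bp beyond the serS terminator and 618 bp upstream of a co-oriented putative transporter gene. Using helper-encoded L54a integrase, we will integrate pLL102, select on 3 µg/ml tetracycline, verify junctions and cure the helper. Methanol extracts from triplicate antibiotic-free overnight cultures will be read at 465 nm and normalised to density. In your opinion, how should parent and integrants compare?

The notable detail is the position of the attachment site, since integrating a whole plasmid between genes could disturb its neighbours. Here it lies beyond the serS terminator, leaving that transcript intact, and 618 bp ahead of the transporter, well clear of a typical promoter. Read-through from the plasmid could conceivably raise transporter expression, but that would then have to alter carotenoid synthesis or growth substantially to affect this assay. Nothing suggests such a link. Staphyloxanthin is made by the crtOPQMN operon elsewhere on the chromosome, under SigB control, and neither is disrupted.

Curing the helper removes the integrase, so the insertion should remain stable overnight without selection. Antibiotic-free growth avoids tetracycline stress, and normalising to density accounts for modest differences in yield.

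I expect the parent, the attachment-site strain and the pLL102 integrants to give the same normalised absorbance at 465 nm, within replicate variation. All should be fairly pale, because RN4220 carries the rsbU defect of its lineage and has low SigB activity. Matching values would support using the integrants as empty-vector controls for pigment.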